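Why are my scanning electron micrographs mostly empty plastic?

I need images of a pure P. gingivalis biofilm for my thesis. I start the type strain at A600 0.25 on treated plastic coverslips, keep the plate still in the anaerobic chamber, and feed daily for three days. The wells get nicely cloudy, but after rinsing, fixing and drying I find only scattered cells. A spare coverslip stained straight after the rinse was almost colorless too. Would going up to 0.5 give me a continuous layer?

Go down to 0.01 first. Cloudy wells suggest that the bacteria are growing, and your spare coverslip shows that the film was missing before fixation. That points to poor attachment, and with this organism a denser start can give less biofilm or none. Nutrient exhaustion and loosely settled layers are possible explanations, but the cause is unknown.

Give a two-day culture one PBS wash, then resuspend it in hemin- and menadione-supplemented BHI that has been reducing for at least two days. Divide the suspension's A600 by 0.01 to get your dilution factor. A reading of 0.8 means 1 in 80, or 0.25 mL made up to 20 mL. Grow anaerobically for 72 hours, exchanging roughly 75% of the liquid each day, and finish with one gentle PBS rinse. The film can establish despite those exchanges.

This advice rests on one lab's qualitative experience, so check it before booking the microscope again. Try 0.003, 0.01, 0.03, 0.1 and 0.3 from three separate cultures, and pick whichever holds the most crystal violet after rinsing, less an uninoculated coverslip's signal.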